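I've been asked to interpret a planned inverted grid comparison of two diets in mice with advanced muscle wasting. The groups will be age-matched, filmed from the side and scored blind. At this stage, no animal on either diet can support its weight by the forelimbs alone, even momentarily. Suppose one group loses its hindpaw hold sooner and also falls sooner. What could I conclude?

I'm about to read lost contact as lost ability, which can be backwards when a performer has support to spare. Healthy mice hang by their forelimbs far more than strong ataxic mice, which stay attached and pause, probably because only the capable can afford it. Calling those releases failures would condemn the healthier group.

But that requires an animal able to remain hanging once its hindpaws are off. None of these can. Losing the hind grip leads straight to a fall, so there is no skilled forelimb hanging for me to mislabel.

I'll score these events as grip failures and compare latency in the ordinary way, with the mouse as the unit. A clear difference would mean that the earlier-falling group has poorer hanging performance.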